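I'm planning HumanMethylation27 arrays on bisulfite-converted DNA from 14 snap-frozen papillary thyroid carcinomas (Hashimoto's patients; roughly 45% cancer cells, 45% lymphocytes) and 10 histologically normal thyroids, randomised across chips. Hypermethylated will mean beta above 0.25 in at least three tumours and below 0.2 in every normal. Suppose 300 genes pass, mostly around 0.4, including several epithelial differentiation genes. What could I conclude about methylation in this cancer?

My first thought is that beta averages over all the DNA in a sample, and these tumours contain a large cell population that normal thyroid mostly lacks. Lymphocytes normally methylate some promoters that epithelial cells keep open, including those of epithelial differentiation genes.

Would that be enough? A site methylated at 0.9 in lymphocytes and 0.05 elsewhere gives roughly 0.45 × 0.9 + 0.55 × 0.05, or 0.43. That matches the result with no change in the cancer cells, and the normals would still pass below 0.2. Full methylation confined to cancer cells gives the same value, so I can't separate the two by beta. Requiring three tumours doesn't help, because they all share the infiltrate.

I could therefore conclude only that these tissues differ from normal thyroid at 300 genes. Some may be true cancer events, but I'd expect many, especially the epithelial genes, to reflect lymphocytes, and I wouldn't claim silencing or dedifferentiation.

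I'd add purified B and T cells and non-cancerous Hashimoto's thyroid to the arrays, and prioritise sites unmethylated in those as well as in the normals. Then I'd confirm candidates by bisulfite sequencing of microdissected or sorted cancer cells.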